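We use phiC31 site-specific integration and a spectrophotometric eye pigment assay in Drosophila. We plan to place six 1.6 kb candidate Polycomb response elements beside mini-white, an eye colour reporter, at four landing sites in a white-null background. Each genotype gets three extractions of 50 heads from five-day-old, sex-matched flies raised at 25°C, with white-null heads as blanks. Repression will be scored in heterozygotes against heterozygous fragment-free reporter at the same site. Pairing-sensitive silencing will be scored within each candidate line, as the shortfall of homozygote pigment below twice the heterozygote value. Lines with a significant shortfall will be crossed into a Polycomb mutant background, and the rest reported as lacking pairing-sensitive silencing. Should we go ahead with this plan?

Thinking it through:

The repression comparison looks sound to me. Candidate and fragment-free heterozygotes share a landing site and copy number, so position effects are largely matched. Age, sex and temperature all affect pigment, but they are fixed, and white-null heads remove background absorbance that would otherwise be doubled along with the heterozygote signal. Three extractions of 50 heads should resolve substantial effects.

The pairing score is less secure, because it assumes that two copies without a silencer give exactly twice the pigment. White is a transporter subunit that supplies pigment precursors, and the amount deposited levels off as eyes approach full red. If a heterozygote already makes 60 percent of the maximum, its homozygote cannot reach 120 percent, and shows a shortfall of at least a sixth with no silencing. Diluting the extract would not help, since that ceiling is in the eye.

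The error can also run the other way. Homozygotes have the whole reporter and its surroundings paired, and regulatory elements in Drosophila can activate a promoter on the paired homologue. Suppose the empty reporter gives three times the heterozygote pigment at one site. A candidate that cuts this to twice has silenced a third of the output, yet would score as negative. Four sites do not reliably average this away, since each can have its own baseline.

Would the Polycomb crosses catch these mistakes? They could weed out some false positives, but falsely negative lines would never be crossed and would be reported as lacking silencing. I am confident that the twofold assumption is unsafe, although I cannot predict the size or direction of the error at each site.

I would go ahead only after adding fragment-free homozygotes at all four sites. Compare each candidate's homozygote-to-heterozygote ratio with the empty reporter's ratio at that site, testing the interaction on log pigment, and let that result choose the Polycomb crosses. Where pigment lies near the ceiling or the blank, report the line as uninformative for pairing.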